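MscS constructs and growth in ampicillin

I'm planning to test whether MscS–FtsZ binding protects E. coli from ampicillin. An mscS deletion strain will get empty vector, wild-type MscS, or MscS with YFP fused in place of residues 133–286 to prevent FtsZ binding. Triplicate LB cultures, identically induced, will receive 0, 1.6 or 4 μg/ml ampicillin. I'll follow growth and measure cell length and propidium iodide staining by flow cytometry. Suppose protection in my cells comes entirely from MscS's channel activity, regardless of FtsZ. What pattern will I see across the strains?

Let's count what the replacement removes. MscS has 286 residues, so we lose 154, over half of each subunit. The membrane helices remain, but almost the entire cytoplasmic cage goes, and that cage supports heptamer assembly, stability and normal gating. Much smaller deletions there can impair function, and seven YFPs are unlikely to substitute. We should therefore expect this construct to lose useful channel activity along with FtsZ binding.

Could residual activity suffice? Overexpression might compensate for a modest defect, but probably not for one this extensive, and YFP fluorescence would not demonstrate a working channel.

So even if protection comes entirely from channel activity, we will most likely see wild-type MscS protect, while the YFP construct resembles empty vector. Without ampicillin the strains should be broadly similar. With it, the two unprotected strains should grow less and show more propidium iodide staining, probably most clearly at 4 μg/ml, and any protection against elongation should also be confined to wild type.

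That is the same pattern FtsZ-dependent protection predicts. To distinguish them, we need a point mutant that loses binding but retains channel function, verified by patch clamp or downshock survival in a strain also lacking MscL, ideally alongside a nonconducting mutant that still binds FtsZ.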